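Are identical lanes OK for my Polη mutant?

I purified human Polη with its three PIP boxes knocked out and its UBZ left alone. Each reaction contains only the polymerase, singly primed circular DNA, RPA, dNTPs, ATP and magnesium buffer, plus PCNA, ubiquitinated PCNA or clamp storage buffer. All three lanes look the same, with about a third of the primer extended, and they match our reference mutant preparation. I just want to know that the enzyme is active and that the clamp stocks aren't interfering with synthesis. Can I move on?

PCNA inhibits Polη lacking all three PIP boxes when it is loaded onto DNA, apparently by obstructing the primer end. With RFC and ATP, you would therefore expect both clamp lanes to drop, despite the intact UBZ.

Your mixture contains no RFC, and a circle offers no end for the ring to slide over. The clamps stay unloaded, so equal lanes are the expected result. Compare extended fractions with your reference as usual. Yours match and are unsaturated, so go ahead: the enzyme is active and the stocks show no interference, although this does not test clamp responses.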